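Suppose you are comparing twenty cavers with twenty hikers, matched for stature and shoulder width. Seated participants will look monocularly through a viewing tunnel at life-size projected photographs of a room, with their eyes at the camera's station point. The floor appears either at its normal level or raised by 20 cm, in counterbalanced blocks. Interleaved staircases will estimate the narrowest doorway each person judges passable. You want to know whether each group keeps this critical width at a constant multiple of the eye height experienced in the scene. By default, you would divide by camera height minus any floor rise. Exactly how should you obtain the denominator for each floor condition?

Camera height minus floor rise gives the eye height that the photograph specifies. For that to be the experienced eye height, I need the projection to preserve the geometry, participants to use the depicted floor, and their apparent eye level to coincide with the camera's horizon. Monocular viewing from the station point secures the geometry, and the tunnel hides the real floor. Sitting might make the whole scene seem smaller, but uniform rescaling changes width and eye height together and leaves their ratio alone.

I am less sure about eye level. A room has no visible horizon, so observers locate it from perspective, the visible frame and their sense of gravity. Raising the floor by 20 cm lifts the midpoint between floor and ceiling by 10 cm, and could pull apparent eye level upward with it. If the doorway were 4 m away, a shift of just one degree would be 7 cm, about a third of the manipulation.

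Now suppose cavers, used to irregular surroundings, rely more on bodily cues while hikers follow the frame. That is a guess, but both groups could then keep a perfectly constant multiple while my default denominator made the hikers appear to change theirs. Matching body size would not remove this, and neither would counterbalancing or more precise staircases. Asking for eye height in centimetres would only add biases of scale and number use.

The default therefore risks turning a difference in perceived eye level into a difference in scaling, and I would measure the denominator for each person in each floor condition. Within each block, using the same seat, tunnel and photographs, I would have them set a marker on the door jamb to apparent eye level, say six times, starting alternately above and below. The denominator is the mean marker height above that condition's depicted floor, measured in the doorway plane in the same scene units as the width.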